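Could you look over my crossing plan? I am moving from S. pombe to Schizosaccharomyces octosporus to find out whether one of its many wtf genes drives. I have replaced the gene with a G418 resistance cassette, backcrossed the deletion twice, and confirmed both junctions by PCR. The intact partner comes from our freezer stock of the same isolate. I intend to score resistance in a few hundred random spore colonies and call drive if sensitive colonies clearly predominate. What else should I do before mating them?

Sequence the target's closest relatives in the two cultures you will mate. During your backcrosses, a paralog could have copied part of the target and become an antidote, pushing transmission toward 50%. Junction PCR would miss this. The laboratory evidence is thin and comes from S. pombe, so the frequency in your species is unknown.

First, rank the other wtf genes by protein similarity to the predicted poison. Favor those that appear antidote-only, lacking the short transcript or its start codon, and include imperfect matches.

Next, amplify the target locus and each candidate from both parents with unique flanking primers, and Sanger-sequence the whole genes. With many candidates, long-read genome sequencing may be easier. Align each allele to its reference, the other parent's allele, and the driver, checking for copied tracts, repeat counts, and C-terminal changes.

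If anything looks suspect, use another verified stock or delete that locus in both parents, then compare crosses with and without it. If you still see no drive, test one integrated copy in a divergent isolate against empty vector before calling the gene inactive.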